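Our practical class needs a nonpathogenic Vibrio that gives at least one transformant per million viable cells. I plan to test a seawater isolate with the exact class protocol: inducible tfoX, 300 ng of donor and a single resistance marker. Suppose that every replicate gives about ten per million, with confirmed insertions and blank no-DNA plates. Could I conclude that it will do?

You are judging an ability with only one of its controls switched on, and such tests read low when another input is limiting. In Vibrio, that input can be the second competence regulator, QstR. Expressing it with tfoX can lift a weak transformer over 100-fold, so it is worth trying before a nuclease deletion when yields fall short.

Your isolate may well have such capacity in reserve. But you are asking whether it clears a minimum, and it would do so tenfold under the very protocol that the students will use. Hidden capacity cannot reverse that answer. Conclude that it is adequate, and run the class with tfoX alone.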